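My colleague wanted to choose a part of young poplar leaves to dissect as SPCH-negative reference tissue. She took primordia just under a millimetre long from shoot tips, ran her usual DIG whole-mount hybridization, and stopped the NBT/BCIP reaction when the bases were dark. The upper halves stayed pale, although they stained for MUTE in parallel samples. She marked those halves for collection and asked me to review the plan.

Such images form as alkaline phosphatase deposits coloured product around bound probe. A dense field of expressing cells shows up readily, but an isolated one can remain invisible, probably because the reaction is not sensitive enough. Pale upper tissue could therefore contain SPCH cells well inside the MUTE region, which would spoil it as a negative reference.

Before cutting, she should repeat the single-probe hybridizations with tyramide amplification. After quenching native peroxidase and blocking, she should add mouse anti-DIG, wash, add peroxidase-conjugated goat anti-mouse, wash again, and develop with Alexa Fluor 488 tyramide. Two days in 1% Calcofluor White in ClearSee will clear the leaves and reveal their walls. She should then search confocal stacks right up to the apex for clusters of dots that sit within epidermal cells and are absent from sense controls.

The cut belongs beyond the farthest positive cell across her primordia. If positives reach the apex, she needs another reference tissue. Her original choice may survive, since evidence for hidden domains is scant and may not extend to poplar.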